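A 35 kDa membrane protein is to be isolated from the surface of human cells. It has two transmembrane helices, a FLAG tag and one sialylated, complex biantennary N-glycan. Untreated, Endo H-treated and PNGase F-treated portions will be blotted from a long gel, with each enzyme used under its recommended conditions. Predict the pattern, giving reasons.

Two treatments that cut at different positions are being compared by mobility. Their products may separate even when the masses barely differ, probably because migration also reflects shape, charge and detergent binding. Thus, with a high-mannose protein of this size, the single GlcNAc left by Endo H can place the band just above the PNGase F product, giving three heights in all.

This requires Endo H to cut, however, and it does not cleave complex glycans. No one-sugar product will form here. PNGase F does remove human complex N-glycans, so the standard prediction holds. There will be two heights, with the untreated and Endo H bands level and the PNGase F band clearly beneath them.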